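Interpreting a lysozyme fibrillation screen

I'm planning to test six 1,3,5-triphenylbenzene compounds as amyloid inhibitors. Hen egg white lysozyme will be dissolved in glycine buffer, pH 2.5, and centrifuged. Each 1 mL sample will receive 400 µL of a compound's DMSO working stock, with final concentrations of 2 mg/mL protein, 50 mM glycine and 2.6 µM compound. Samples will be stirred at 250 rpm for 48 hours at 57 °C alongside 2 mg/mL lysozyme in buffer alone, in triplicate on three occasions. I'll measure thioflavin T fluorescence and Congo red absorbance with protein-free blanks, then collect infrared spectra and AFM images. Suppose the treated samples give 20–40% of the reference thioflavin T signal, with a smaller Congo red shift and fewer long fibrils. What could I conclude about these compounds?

Thioflavin T fluoresces when binding to fibrils restricts its rotation, Congo red shifts on binding to ordered aggregates, and AFM shows what deposits on the surface. None identifies why aggregation changed. Here, 400 µL of stock in 1 mL makes each treated sample 40% DMSO by volume, roughly 5.6 M, while the reference has none. The compound is present at only 2.6 µM, about one molecule per 54 lysozyme molecules.

Substoichiometric inhibition is possible if a compound blocks nuclei or fibril ends, but the solvent is a much larger perturbation. A fraction of a percent of DMSO might be negligible. At 40%, it changes protein stability, hydrogen bonding, hydrophobic association and buffer ionisation throughout 48 hours of heating. That could readily alter fibril yield and shape enough to account for a 60–80% loss of signal, although its precise effect needs measuring. Completely inactive compounds could thus give the whole pattern, and similar results across all six would fit that explanation.

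Carried-over DMSO could also weaken dye binding, depending on the dilution used for reading. Protein-free blanks cannot correct this because they contain no fibrils. Fewer long fibrils by AFM would suggest a physical change beyond dye interference, but agreement among AFM, infrared spectra and the dyes cannot separate solvent from compound, since every method examines the same confounded samples.

The result would show only that compound plus 40% DMSO gives less amyloid signal and fewer long fibrils than buffer alone. It would not establish that any compound is an inhibitor. The screen should use more concentrated stocks, for example 10 µL of 260 µM per mL to give 1% DMSO, with an identical vehicle control. If solubility requires 40%, the reference must contain 40% too. Only a dose-dependent reduction relative to that matched vehicle could be credited to the compounds.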